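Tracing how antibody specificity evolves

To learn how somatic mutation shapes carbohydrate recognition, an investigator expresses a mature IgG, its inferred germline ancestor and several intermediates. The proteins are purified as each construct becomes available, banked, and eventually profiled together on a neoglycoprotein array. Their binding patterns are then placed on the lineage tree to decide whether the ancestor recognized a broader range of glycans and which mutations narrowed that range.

This inference requires that differences in binding come from sequence. Freezing unprotected IgG can add convincing signals on particular spots, so an ancestor thawed more often than its descendants may falsely appear broader. Matching analytical size-exclusion traces do not exclude such damage.

Protect every lineage member before its first freeze. After a brief acid elution and, ideally, preparative size exclusion, measure concentration and profile an unfrozen portion. Combine the remainder 4:1 with 1 M trehalose or 9:1 with 10% bovine serum albumin (BSA), giving 0.2 M or 1% respectively. Use one additive throughout, correct for dilution, and keep single-use aliquots at −80 °C.

Before scoring breadth, inspect the spots that report damage, such as dinitrophenylated BSA. Identify others by running a protein-specific control IgG fresh and deliberately stressed, and include an identically banked portion. If the ancestor's extra binding falls on those spots, express it afresh before crediting any mutation, and verify surviving differences in another assay. Protection over months is not established, which makes the early unfrozen profiles a necessary check.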